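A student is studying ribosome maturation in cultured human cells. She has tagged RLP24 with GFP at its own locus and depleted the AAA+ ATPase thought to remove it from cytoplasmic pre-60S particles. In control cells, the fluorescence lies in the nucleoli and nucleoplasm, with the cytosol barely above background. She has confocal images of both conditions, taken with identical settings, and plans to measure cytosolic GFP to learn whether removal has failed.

Cytosolic fluorescence is the sum of free and particle-bound protein, so retention on particles shows clearly when the cytosol starts nearly empty.

**1. When would measuring the tagged substrate be misleading?**

It misleads when a large cytosolic pool already exists and can shrink while the bound portion grows. Arabidopsis RPL24C-YFP starts bright in the root cytosol and dims when its release is blocked. There, a normally nucleolar downstream factor, YFP-NOG1-1, is the better reporter.

**2. Does this student need a different reporter?**

She does not. Her control cytosol is barely above background, so there is no substantial pool whose loss could conceal retention. RLP24-GFP stranded on exported particles should make that compartment brighter, and her plan is sound.

**3. How should she proceed?**

She should outline the cytosol, subtract background from its mean intensity, and compare depleted cultures with controls. An increase beyond the variation among control cultures supports failed removal. Finding more RLP24 in cytosolic 60S gradient fractions would confirm that the extra protein is bound to particles.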